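Collecting a sample often sorts it. When the things being counted differ in where they sit or what they cling to, the portion carried to the bench tells a lopsided story.

Red deer offer an example. Two related worms form lumps beneath their skin, but at skinning one species' lumps stick to the hide and the other's mostly stay on the meat. Someone who examines only hides can identify every worm correctly and still overlook a common species. The cure is to search both surfaces.

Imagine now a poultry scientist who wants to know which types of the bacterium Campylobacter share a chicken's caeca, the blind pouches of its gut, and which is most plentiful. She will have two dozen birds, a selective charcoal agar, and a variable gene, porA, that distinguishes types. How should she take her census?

On agar, bacteria appear both as separate dots and as continuous smears. Tradition would have her test the dots, her equivalent of the hide, and leave the smears behind. Types probably differ in their tendency to make dots, though this is less certain than the sorting of the worms. She could end up declaring a mixed population uniform.

Indeed, dozens of identical colonies cannot show that a type dominates, or that others are rare, even on the plate. All may belong to a type contributing roughly one in five sequences read straight from the gut.

She should mix each sample, freeze a portion, and culture another. Then she should scrape up everything that grows, smears included, and sequence porA deeply from both the scrapings and the frozen portion. The scrapings will indicate which types can grow, and the frozen portion will provide her best estimate of their abundance.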